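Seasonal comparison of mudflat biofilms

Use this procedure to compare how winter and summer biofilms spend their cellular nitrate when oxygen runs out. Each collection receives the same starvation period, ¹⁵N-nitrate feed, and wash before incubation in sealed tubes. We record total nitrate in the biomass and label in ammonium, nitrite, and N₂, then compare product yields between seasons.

1. Freeze three or more washed subsamples from every collection when incubation starts. Identical handling can leave different amounts of native nitrate, and a store may end up only half labeled. Uncorrected yields could then show a seasonal difference that has nothing to do with the pathways used.
2. Thaw and refreeze repeatedly to release the store. Subtract nitrate in adhering water, since it was never intracellular.
3. Assay one portion of each extract for total nitrate. In another, remove nitrite so that it cannot interfere, reduce nitrate with cadmium, convert the resulting nitrite to N₂ with sulfamic acid, and quantify ¹⁵N by isotope ratio mass spectrometry.
4. Compute f = ¹⁵N-nitrate / total nitrate separately for each collection. Never reuse a value, because the whole comparison depends on it.
5. Report yields as excess ¹⁵N formed / (f × total stored nitrate lost), including the uncertainty in f. Each ³⁰N₂ contributes two labeled atoms and each ²⁹N₂ contributes one.
6. Rule out nitrate uptake during incubation, or track f over time, because the formula assumes stable labeling. Only then compare seasons or interpret unrecovered nitrogen.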